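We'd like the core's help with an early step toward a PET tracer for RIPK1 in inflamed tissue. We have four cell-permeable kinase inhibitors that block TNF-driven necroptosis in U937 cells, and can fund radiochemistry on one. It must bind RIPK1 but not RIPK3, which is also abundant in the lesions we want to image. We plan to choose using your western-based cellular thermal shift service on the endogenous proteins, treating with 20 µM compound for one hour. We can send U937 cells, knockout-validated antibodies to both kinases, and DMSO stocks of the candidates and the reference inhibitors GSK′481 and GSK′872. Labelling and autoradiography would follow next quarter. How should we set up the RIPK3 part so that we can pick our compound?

The choice depends on showing that a compound does not bind RIPK3, so a negative result has to be trustworthy. Blocking necroptosis cannot help, since inhibiting either kinase would do that. Our western measures how much protein remains soluble after heating, which reflects binding only when binding changes aggregation.

Antibody cross-reactivity is largely settled by the knockout validation, and poor entry is unlikely for compounds active in these cells. An hour at 20 µM should be ample. That dose could, however, reveal weak binding irrelevant to a tracer used at nanomolar levels or below.

The larger difficulty is that full-length RIPK3 may leave solution through its RHIM region or its partners, regardless of whether the kinase domain is stabilized. Inhibitor binding can also promote RIPK3 complex assembly, potentially cancelling stabilization. A real binder could therefore give the same flat result as the selective compound we want, and we would reward it with the radiochemistry budget.

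Could the references rescue this? If GSK′872 gave no shift, the candidates' negatives would be uninterpretable. If it shifted RIPK3 and GSK′481 did not, I would know that one ligand is detectable, but another scaffold could still bind silently. Neither outcome supplies the affinity ratio that imaging needs. Displacement of an active-site probe depends on occupancy directly, and should also catch back-pocket inhibitors that exclude the probe. Recombinant protein loses some cellular context, but that seems the smaller risk.

I would take the RIPK3 decision out of the thermal shift service and order competition binding curves for all four candidates against human RIPK3 and RIPK1, with GSK′872 and GSK′481 as the respective positive controls. I would pick the tightest RIPK1 binder with roughly hundredfold selectivity, using our thermal shift only to confirm its RIPK1 engagement in U937 cells. I am confident this is the sounder basis for choosing, though selectivity in lesions remains an expectation until autoradiography.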